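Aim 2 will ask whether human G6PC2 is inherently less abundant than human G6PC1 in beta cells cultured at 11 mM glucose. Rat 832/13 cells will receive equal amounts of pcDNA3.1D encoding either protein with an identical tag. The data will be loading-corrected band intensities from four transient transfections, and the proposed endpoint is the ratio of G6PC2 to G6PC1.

Each band reflects a coding sequence and its vector acting together, and the vector's share need not cancel in a ratio. In these cells, pcDNA3.1D yields far less G6PC2 than G6PC1, whereas pJPA5 yields similar amounts, mainly by raising G6PC2. More replicates in pcDNA3.1D would only repeat that construct-dependent gap.

We will therefore transfer both sequences, with their existing tags, to pJPA5 and transfect the four constructs in parallel. Ratios will be calculated separately by vector from diluted lysates. The pJPA5 ratio will be our primary endpoint, and the pcDNA3.1D deficit will be reported as vector-dependent.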